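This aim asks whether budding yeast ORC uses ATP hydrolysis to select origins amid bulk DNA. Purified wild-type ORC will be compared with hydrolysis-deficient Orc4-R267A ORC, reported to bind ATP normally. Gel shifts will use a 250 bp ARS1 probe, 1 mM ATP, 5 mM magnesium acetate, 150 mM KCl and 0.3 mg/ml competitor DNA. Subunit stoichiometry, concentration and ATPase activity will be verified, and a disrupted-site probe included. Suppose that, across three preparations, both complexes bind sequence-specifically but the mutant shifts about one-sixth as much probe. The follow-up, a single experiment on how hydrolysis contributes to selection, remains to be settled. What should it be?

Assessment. A sixfold deficit would fit a model in which hydrolysis releases ORC from bulk DNA and allows it to search again. With competitor at 0.3 mg/ml, a complex unable to let go could be largely sequestered. However, origin recognition by yeast ORC is understood to require ATP binding rather than hydrolysis, and origin DNA suppresses its ATPase. A large defect in this mutant is therefore unexpected, and its cause needs establishing before a mechanism is built on it.

A poor preparation is an unlikely explanation, given three concordant purifications with verified stoichiometry and concentration. Inadequate nucleotide occupancy is also unlikely, since the mutant reportedly binds ATP normally and 1 mM should be saturating with magnesium in excess. The disrupted-site probe establishes that the remaining binding is specific, although it cannot explain why there is less of it.

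The substitution itself is harder to dismiss. Arginine 267 reaches from Orc4 into the ATP site of Orc1, so its removal could alter the subunit interface or the coupling of bound ATP to DNA binding. A weaker or less frequently competent complex could pass every planned check, particularly if its defect emerges at 150 mM KCl or during electrophoresis. Competitor titrations or dissociation measurements comparing only these two proteins would inherit the same ambiguity. Hydrolysis must instead be blocked with the arginine left in place.

The follow-up should therefore be one gel-shift titration comparing both complexes in ATP and in ATPγS, with salt and competitor unchanged. Because the analogue can be slowly hydrolysed, suppression of turnover should be confirmed under those conditions. If wild type falls to the mutant level while the mutant is unaffected, hydrolysis probably contributes to selection. If wild type retains its binding and its advantage, the deficit reflects another consequence of R267A and provides no support for that model. The second outcome is considerably more likely, given that bound nucleotide should suffice to hold ORC in its origin-binding state.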